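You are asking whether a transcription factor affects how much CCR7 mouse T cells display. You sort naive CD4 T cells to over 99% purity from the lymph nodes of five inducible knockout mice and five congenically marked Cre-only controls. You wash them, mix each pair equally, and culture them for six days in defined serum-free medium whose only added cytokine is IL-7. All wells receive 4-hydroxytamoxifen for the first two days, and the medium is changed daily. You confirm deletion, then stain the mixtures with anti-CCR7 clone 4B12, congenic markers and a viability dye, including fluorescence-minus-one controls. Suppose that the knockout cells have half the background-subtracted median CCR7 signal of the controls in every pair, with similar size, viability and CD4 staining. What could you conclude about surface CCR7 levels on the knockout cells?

Antibody signal reports receptor that is both present and accessible, and CCR7 responds to its surroundings. Its ligands can drive internalization or interfere with staining (though results on such interference differ between labs), so cells fresh from a lymph node might stain differently simply because they had recently met different amounts of CCL19 or CCL21. My cells, though, have been washed and kept for six days without serum or added chemokine. The stromal cells that supply those ligands have been sorted away, and the medium is replaced daily. Any trace that remains bathes both genotypes, so I cannot build a consistent twofold difference from unequal exposure.

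Sharing a well also means sharing IL-7 and 4-hydroxytamoxifen, and the Cre-only cells account for toxicity from the recombinase itself. Deletion was induced after sorting, so the knockout cells did not spend their development without the factor. Activation could change CCR7, but I have supplied no stimulus and the cells are of similar size.

What about the measurement? Staining with 4B12 is sensitive to temperature and time, but each pair is stained in one tube. The different congenic labels could spill unequally into the CCR7 channel, which the fluorescence-minus-one controls would reveal. Those controls do not measure nonspecific antibody binding, but a shared nonspecific signal would tend to make the difference look smaller. Similar size, viability and CD4 staining argue against shrunken cells, dying cells or a general loss of surface protein. A modification that selectively hides the epitope is conceivable, but nothing here points to one, and I would not add an experiment for it.

The result holds in all five pairs, so it does not rest on one mouse. It leaves open whether the factor acts on transcription, trafficking or turnover, and whether migration changes, but I need none of those answers to describe the surface. I would conclude, with good confidence, that the knockout cells display less CCR7, roughly half the control level by antibody staining, and that the difference is cell-intrinsic under these culture conditions.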